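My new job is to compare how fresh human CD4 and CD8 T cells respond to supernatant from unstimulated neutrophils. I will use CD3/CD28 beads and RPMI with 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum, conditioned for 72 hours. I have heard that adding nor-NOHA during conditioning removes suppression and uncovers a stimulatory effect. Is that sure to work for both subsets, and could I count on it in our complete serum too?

For both subsets in the dialyzed serum, yes. Blocking arginase turns 72-hour suppression into a boost, and that holds for CD4 and CD8 cells. I will use 2.5 million neutrophils/ml with 1 mM nor-NOHA from the start, beside an uninhibited culture. Each subset needs its own plain-medium and drug-only controls, since the inhibitor carries over.

Without inhibitor, 72-hour supernatant abolishes proliferation, which leaves me little to compare. I will add harvests at 30 minutes, 24 hours and 48 hours. The first two boost bead-activated T cells unaided, although arginase is substantial by 24 hours, so I cannot use enzyme activity as my scale of suppression. A culture started with 1,000 µM arginine will confirm that the late suppression comes from depletion.

Complete serum is an open question. I can settle it for my cells by making the inhibited supernatant in both sera, with identically handled cell-free media, and comparing raw counts. A boost in both would let me keep our usual serum, while a boost only in dialyzed serum would be medium-dependent. I will run that check first and do the subset comparison in dialyzed serum unless both work.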